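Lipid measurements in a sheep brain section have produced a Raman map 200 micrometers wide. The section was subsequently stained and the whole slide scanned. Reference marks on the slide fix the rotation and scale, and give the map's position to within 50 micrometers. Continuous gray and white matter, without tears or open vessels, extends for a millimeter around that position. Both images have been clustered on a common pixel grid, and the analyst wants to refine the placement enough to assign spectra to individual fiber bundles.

Myelin content affects both Raman scattering and dye uptake. Knowing a pixel's Raman cluster R should therefore reduce uncertainty about its stain cluster S when the images are aligned. Measure uncertainty as entropy, H = −Σ p·log p, using label frequencies in the overlap. It starts at H(S) and falls to H(R,S) − H(R) once R is known. The reduction is the mutual information:

MI = H(R) + H(S) − H(R,S).

Nothing in this derivation distinguishes tissue from empty slide. Where candidate windows contain both, an accidental pairing of a tissue cluster with emptiness also reduces uncertainty and can pull the match away. The remedy then is to label background in both images and use restricted mutual information, which penalizes pixels that are background in only one.

Here the reference marks allow shifts of only 50 micrometers, inside a millimeter of continuous tissue. No candidate reaches any background, so there is nothing to penalize. The analyst can compute plain MI for every allowed shift, keep the highest, and inspect the bundle outlines in the overlay.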